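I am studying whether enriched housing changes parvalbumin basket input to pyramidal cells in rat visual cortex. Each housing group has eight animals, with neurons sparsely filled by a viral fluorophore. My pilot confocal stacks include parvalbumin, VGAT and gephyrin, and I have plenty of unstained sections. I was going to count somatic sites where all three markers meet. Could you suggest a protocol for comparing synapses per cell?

Define your synapses by parvalbumin, VGAT and the GABA-A receptor α1 subunit, and keep gephyrin as a separate measurement. In mouse neocortex, something like a fifth to a third of real somatic inhibitory synapses can lack detectable gephyrin, with smaller boutons most affected. If enrichment merely increased gephyrin content, more contacts would pass your present rule, and you could report new synapses where none had formed.

1. Stain the spare sections so that you can image the fill, parvalbumin, VGAT and α1 together. Put gephyrin in a fifth channel, or in a companion series if channels are short.
2. With housing group and gephyrin concealed, reconstruct each soma and mark every touching bouton that contains both presynaptic markers.
3. Try several bouton size cutoffs and see whether the group difference survives. Strict cutoffs tend to exclude the same boutons that a gephyrin requirement would.
4. Accept contacts with α1 between the bouton and the filled cell. This guards against counting bystanders. The confocal rule needs validation, so shift the receptor channel and choose a distance limit at which real pairings clearly exceed chance ones.
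5. Go through all planes of each contact and record whether gephyrin is detected. Look for strong dendritic gephyrin at the same depth to check that staining worked.
6. Give appositions, confirmed synapses and the gephyrin-positive fraction per cell and per rat, and compare groups using rats as replicates.

A higher gephyrin-positive fraction with a steady confirmed count would point to altered scaffold content. Avoid adjusting thresholds towards full overlap or multiplying by a standard correction.

Laboratories do not all agree on this shortfall, and rat visual cortex needs its own calibration. Examine some gephyrin-negative contacts by array tomography or serial electron microscopy before treating your counts as absolute.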